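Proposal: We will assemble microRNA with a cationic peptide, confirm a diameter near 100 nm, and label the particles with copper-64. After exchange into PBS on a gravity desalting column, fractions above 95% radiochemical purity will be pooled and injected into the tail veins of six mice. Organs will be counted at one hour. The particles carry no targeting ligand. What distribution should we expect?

Review: For particles of that size I would expect mainly liver and spleen. However, the diameter is measured two operations before the injection. A suspension that depends on a balance of charges can change whenever its surroundings do, and cleanup is such a change. Radiochemical purity offers no reassurance, since label bound to a clump still counts as bound.

Electrostatic siRNA/polycation particles can leave a PD-10 column in PBS with a second population around a micron across, probably because they contact the resin while repelling each other only weakly. Your peptide particles may do likewise. If so, trapping in capillaries could raise the lung counts, and you might report pulmonary delivery that was really a product of the purification.

Please add a rehearsal with nonradioactive copper, with light scattering after labeling, after the column, and after passing the pool through a sterile 0.22 µm PVDF filter. That will show whether aggregates form and whether they are removed. Accept a single population with a polydispersity index below about 0.3. The siRNA particles survive filtration with roughly 80% recovery, although the benefit to their biodistribution is only inferred. Establish your own recovery and microRNA retention. If these are satisfactory, filter the radioactive pool, measure its activity and particle concentration afterwards, and base all six doses on those values.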